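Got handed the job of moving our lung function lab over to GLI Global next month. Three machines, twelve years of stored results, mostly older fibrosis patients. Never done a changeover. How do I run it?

Switch all three machines on one date, keep the original reports, and follow patients across the change in litres. Percent predicted will shift without any change in their lungs.

This week, ask each vendor about software support and whether updating overwrites historical predictions. Back up the databases and test a restore. GLI Global covers spirometry only, so specify DLCO and lung volume references separately.

Next, enter about 20 identical test cases on each machine, covering both sexes and extremes of age and height. Predicted values, lower limits and z scores should match the online GLI calculator to within rounding. Delay the switch if any machine fails.

Then rescore a copy of your active patients' results, using age and height at each test, so that trends use one reference. Coming from GLI-2012, expect FVC percent predicted to fall in Black patients and rise in younger white patients. GLI Global's predicted FVC declines more slowly in later life, so that rise fades with age and becomes a fall after about 78 in women and 91 in men, earlier if tall. Rescored trends can also look slightly steeper, so confirm progression in litres.

Give clinicians a list of anyone crossing a threshold in either direction for antifibrotic funding, trials or transplant referral. An apparent rise can hide real progression and a fall can mimic it, so rescoring is the step to protect if time runs short.

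On the day, run your usual calibration and biological controls, and add a report comment giving the new reference and date. Audit the first few weeks' reports, including what reaches the electronic record.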